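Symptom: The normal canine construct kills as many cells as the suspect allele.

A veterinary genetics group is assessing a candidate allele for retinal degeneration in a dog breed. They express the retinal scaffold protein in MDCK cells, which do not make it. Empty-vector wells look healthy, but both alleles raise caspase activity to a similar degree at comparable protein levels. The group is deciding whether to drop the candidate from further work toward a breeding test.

Possible cause: Readings like these can arise when the host already makes a paralog that performs the scaffold's job. The normal construct may push total activity to a lethal level, while the suspect allele kills through a property of its own. The assay scores both alike, so keep the candidate for now.

Remedy: Measure relatives that share the scaffold's function or bind it. If one is plentiful, treat cells with siRNA against the canine transcript or with control siRNA. The next day, transfect each group with vector, normal allele or suspect allele. Use a knockdown that vector cells tolerate, and verify depletion and equal construct levels at harvest. Scale caspase activity to vector within each siRNA group, and test the construct-by-siRNA interaction over independent runs.

Interpretation: If depletion removes only the normal allele's toxicity, a toxic gain of function is supported. Repeat with a second siRNA. If both still kill, recheck depletion and titrate expression.

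Limits: Evidence for this masking is narrow, so treat it as a possibility in dog cells. Omit knockdown if no relevant paralog is appreciably expressed.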